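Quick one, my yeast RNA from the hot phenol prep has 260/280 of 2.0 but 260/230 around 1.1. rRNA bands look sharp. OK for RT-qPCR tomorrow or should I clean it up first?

It will very probably be fine for tomorrow. Sharp rRNA bands and a 260/280 of 2.0 are reassuring, and 260/230 predicts RT-qPCR performance poorly. The low value usually reflects carried-over salt, carbohydrate or a trace of phenol, and it is exaggerated in samples below about 50 ng/µl.

Have a look at the full spectrum. If the peak is at 260 nm, go ahead. If it has shifted towards 270 nm, or the tube smells of phenol, clean it up, because phenol both inflates the concentration reading and inhibits the enzymes. Extract once with chloroform, add 0.1 volume of 3 M sodium acetate (pH 5.2) and 2.5 volumes of ethanol, and leave it at minus 20 °C for 30 minutes or overnight. Spin, then wash twice with 75% ethanol. A spin column is quicker if you only have a few samples.

Otherwise, use about 500 ng per 20 µl RT and dilute the cDNA tenfold. To check for inhibition, run one sample through the RT at both 500 and 125 ng. They should come out about two cycles apart, and a clearly smaller gap means you should use less RNA or clean it up.

Do treat with DNase and include no-RT controls, since most yeast genes lack introns and your primers will amplify genomic DNA equally well.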